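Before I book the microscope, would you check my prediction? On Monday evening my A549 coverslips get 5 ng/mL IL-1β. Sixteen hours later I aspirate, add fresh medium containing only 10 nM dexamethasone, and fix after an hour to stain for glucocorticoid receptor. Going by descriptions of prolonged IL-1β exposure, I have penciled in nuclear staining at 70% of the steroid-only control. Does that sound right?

Pencil in about 100%. Your aspiration removes the IL-1β, and 70% applies when overnight exposure continues through the steroid hour. Although the inhibition develops slowly, it need not survive that hour without cytokine.

To see it, put 5 ng/mL IL-1β into the dexamethasone medium too. Keep your original arm, and run steroid-only and simultaneous-addition coverslips with identical medium changes. Calculate 100 × nuclear intensity / steroid-only intensity, expecting only continuous exposure to fall clearly. The evidence is limited, so use independent repeats to check for a small residual decrease after washout.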